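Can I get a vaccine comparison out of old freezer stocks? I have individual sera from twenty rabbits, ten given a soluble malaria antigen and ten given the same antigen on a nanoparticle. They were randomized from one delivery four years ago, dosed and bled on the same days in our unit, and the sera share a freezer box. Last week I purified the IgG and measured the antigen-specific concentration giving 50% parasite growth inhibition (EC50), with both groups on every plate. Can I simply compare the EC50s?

Best answer: Potency per microgram of specific IgG can differ between rabbit cohorts given an identical vaccine, by two- to threefold on limited evidence. That matters when new animals are compared with an earlier cohort's sera. Re-assaying those sera cannot remove the difference, so a freshly immunized comparator is needed.

Your rabbits were randomized from one delivery and immunized together, so go ahead. Take one log EC50 per animal, calculate the difference between group means with its t-based confidence interval, and exponentiate to report the geometric mean ratio.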